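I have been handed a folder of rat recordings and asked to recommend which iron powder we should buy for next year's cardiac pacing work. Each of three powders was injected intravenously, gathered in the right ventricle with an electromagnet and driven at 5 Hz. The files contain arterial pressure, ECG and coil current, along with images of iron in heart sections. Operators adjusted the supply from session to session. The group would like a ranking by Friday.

My first thought is to rank by beats per injection, with retained iron as a tiebreaker. But that could simply rank the operators' settings. Free particles seem to excite the wall by loosening and then striking it, which requires the field to vanish for most of the cycle. A good powder held under a modest background current could leave plenty of iron and produce almost no beats.

So I will read the current traces first. I will separate sessions with square pulses near 40 ms on and 160 ms at zero from those with raised baselines or short pauses. A higher peak does not excuse a raised baseline. Only within the first set, at comparable dose, collection and field, will I compare powders. I will count synchronized pressure beats, since the ECG contains coil artifacts.

Capture that fades after several seconds will not disqualify anything, because some washout is the price of release. If a powder was only ever run without full release, I will mark it untested and request a repeat. Small baselines and intermediate pauses are poorly characterized, so those sessions get their own column.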